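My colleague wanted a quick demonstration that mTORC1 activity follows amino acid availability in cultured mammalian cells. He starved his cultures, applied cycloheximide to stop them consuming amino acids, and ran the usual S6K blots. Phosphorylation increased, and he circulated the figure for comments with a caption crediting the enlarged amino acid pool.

Most people would first add a rapamycin control, but that only confirms mTORC1 involvement. Cycloheximide can also drain NPRL2, a subunit of its inhibitor GATOR1. The half-life is around 15 minutes for tagged, overexpressed protein, and the resulting bias is unmeasured. His caption should therefore say "response to translation inhibition."

To test amino acids, he should starve for 50 minutes, restore them directly for 10 with serum and glucose unchanged, and compare phospho-T389 over total S6K with mock-treated cells. Any repeat using the drug needs NPRL2 tracked alongside.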